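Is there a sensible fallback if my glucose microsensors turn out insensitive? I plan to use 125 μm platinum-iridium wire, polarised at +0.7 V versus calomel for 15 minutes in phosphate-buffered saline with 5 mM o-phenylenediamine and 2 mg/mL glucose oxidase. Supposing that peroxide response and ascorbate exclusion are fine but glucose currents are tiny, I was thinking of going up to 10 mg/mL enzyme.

Your fallback assumes that a film's contents follow the proportions in its bath. When a coating traps its cargo while forming, the amount retained can depend heavily on how concentrated the film-forming ingredient is. A lean bath may give a sound but nearly empty layer, possibly because less solid precipitates around the cargo.

Here the lean ingredient is the diamine. Five millimolar is enough to exclude ascorbate, so the coating would look healthy, and you could use five times the oxidase without touching the cause.

Raise the monomer first. A high enzyme-to-monomer ratio doesn't predict good loading: sensitivity can be some fifty times lower at 10 mM than at 300 mM, with much the same barrier. At 300 mM, meanwhile, there may be nothing to gain above 1 mg/mL enzyme. Keep your 2 mg/mL, go to 300 mM, and make several sensors alongside the original recipe, because not every lab sees this trend. Calibrate both sets toward glucose saturation. If loading was the problem, the maximum current density should rise sharply.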